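Read hastily, a positive qPCR for an ovalbumin transgene in several thymic cell types says that they all make the antigen. Production may be much narrower, possibly because the assay amplifies RNA from the noncoding strand as readily as the true message.

X-ray scattering invites a similar slip with peptide aggregates formed in excess lanthanide. Counting all their metal as peptide-bound can greatly exaggerate binding, probably because the aggregates also accumulate salt. Both methods register a wider category than the one being reported.

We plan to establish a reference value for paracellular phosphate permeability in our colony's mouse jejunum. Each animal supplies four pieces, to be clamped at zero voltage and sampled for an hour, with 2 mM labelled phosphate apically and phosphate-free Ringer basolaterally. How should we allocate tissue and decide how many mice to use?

Before counting animals, notice that the quantity measured is broader than the quantity wanted. Unwanted contributions push every replicate the same way, so averaging cannot remove them. Here phosphate transported through cells takes the place of the suspected noncoding RNA or salt. More mice would only narrow the interval around an inflated value.

A carrier can be saturated and poorly expressed and still deliver much of the flux. Jejunal transport is biased towards absorption at 2 mM, although balanced at 70 mM. The evidence is too thin to supply a correction factor, so build the comparison into the design.

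1. Assign two pieces per mouse to the planned direction, and two to the same gradient and tracer reversed.
2. Average within each direction, treating the mouse as the replicate.
3. Put a confidence interval on the ratio of the directions before calling absorption paracellular.
4. If absorption is greater, use reverse flux divided by concentration, and set animal numbers from that estimate's variation in a pilot.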